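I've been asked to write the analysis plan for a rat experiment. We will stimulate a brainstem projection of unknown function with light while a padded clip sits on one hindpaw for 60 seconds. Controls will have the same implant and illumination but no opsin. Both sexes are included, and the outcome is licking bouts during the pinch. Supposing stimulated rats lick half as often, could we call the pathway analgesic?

Tissue heating comes to mind first, but the controls receive identical light, so it wouldn't by itself explain a difference.

What bothers me is that we sample one item from a whole repertoire, over a period that can't stretch. Actions that are hard to perform together have to divide that period between them. If a more vigorous one takes over as the stimulus feels worse, the measured one can decline at both ends of the intensity scale.

Our measured action is licking, and its obvious rival is shaking the same paw. In mice, both activating and silencing pain-promoting brainstem neurons can reduce licking during a pinch. With activation, shaking increases and probably displaces it. That evidence is narrow, and I don't know that rats behave alike. Still, we could end up calling a pathway analgesic when it worsens pain.

So halved licking wouldn't support the claim on its own. I'll prespecify shaking time with the clip on, licking with the clip on, and licking after removal. We'll film an unpinched baseline and start with five minutes of recovery, checking in pilot controls that this is long enough. Plotting shaking against licking for each rat, alongside the bout timelines, should show whether one replaces the other. I'll infer analgesia only if responding falls with nothing replacing it and movement is intact. More shaking with persistent licking afterward would mean a heightened response.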